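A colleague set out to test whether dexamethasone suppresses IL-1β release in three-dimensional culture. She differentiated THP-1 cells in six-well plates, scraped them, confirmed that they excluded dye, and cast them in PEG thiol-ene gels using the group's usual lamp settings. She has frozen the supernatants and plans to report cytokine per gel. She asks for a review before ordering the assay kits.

The main change I recommend is to move differentiation after casting. Your dye count describes the cells going in, and familiar lamp settings do not guarantee that they lived. Plate-differentiated THP-1 macrophages can tolerate radical photoencapsulation much worse than monocytes do, so these supernatants may come from depleted or dying cultures.

For the repeat, embed untreated monocytes at 5 million cells/mL. Culture each gel for 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA. Rinse at least twice, then begin drug treatment and stimulation without PMA. If baseline IL-1β is high, try longer washes or a rest period.

Verify maturation by releasing cells with collagenase and staining surface CD11b, followed by CD68 after fixation and permeabilization. Use untreated gels and plated macrophages as references. Report cytokine per living cell.

Because other groups have had varying outcomes, first cast a few gels in each order and score survival on days 1, 3, and 7. I would not rely on swapping the initiator or adhesion peptide, as neither remedy is verified.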